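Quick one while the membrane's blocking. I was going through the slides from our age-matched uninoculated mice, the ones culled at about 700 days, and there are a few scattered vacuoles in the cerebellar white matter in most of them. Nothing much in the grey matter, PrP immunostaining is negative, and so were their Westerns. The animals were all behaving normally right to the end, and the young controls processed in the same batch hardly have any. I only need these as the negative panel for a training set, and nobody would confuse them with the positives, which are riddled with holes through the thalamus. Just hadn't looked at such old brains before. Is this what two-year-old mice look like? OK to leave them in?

Yes, that's what two-year-old mice look like, and I'd leave them in. Scattered white matter vacuoles, particularly in the cerebellum, are a familiar ageing change. With the grey matter spared, negative immunostaining and Westerns, and no clinical signs, there's nothing here to suggest prion disease. Processing can produce similar holes, but your nearly clean young controls from the same batch point to age.

They're actually more useful than spotless negatives, because anyone reading bioassay slides will meet old survivors and needs to know the normal background. When you put the set together:

- Label them with their age and something like "uninoculated, age-related white matter vacuolation, PrP negative", so nobody takes them for mild positives.
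- Include a young control and a positive at the same levels, ideally showing both cerebellum and thalamus.
- Keep the matching PrP immunostain with each H&E, so trainees learn to check it before calling a few holes disease.

If the set will also be used to teach lesion scoring, record the white matter scores for these mice as the baseline for their age. There's no need for any further testing.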